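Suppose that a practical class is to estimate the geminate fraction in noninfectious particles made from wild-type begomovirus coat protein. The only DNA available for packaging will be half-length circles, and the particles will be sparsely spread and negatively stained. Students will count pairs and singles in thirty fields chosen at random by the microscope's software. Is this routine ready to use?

The familiar worry is that students will favour attractive fields, but random selection removes that choice. A subtler concern is that counting by shape inflates a category whenever a different object shares its profile. With full-length DNA, that object is the double, two isometric shells probably linked by one DNA molecule. Even a protein that cannot build the geminate interface can then give plentiful pairs that band like wild type, so only those with a straight junction across the full width count as geminate.

That difficulty comes with full-length DNA, which this preparation lacks. A half-length circle fits within one shell, and with such DNA the wild-type begomovirus protein gives singles and true geminates. Sparse spreading also makes chance neighbours rare. The class can proceed as planned, dividing the number of pairs by the total of pairs and singles.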